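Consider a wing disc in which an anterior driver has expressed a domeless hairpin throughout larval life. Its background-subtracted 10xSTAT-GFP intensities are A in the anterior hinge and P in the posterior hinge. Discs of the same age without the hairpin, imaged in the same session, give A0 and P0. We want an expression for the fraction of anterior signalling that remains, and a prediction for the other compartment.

Write A = kA0, where k is the remaining fraction. Since JAK/STAT restricts expression of its ligand Unpaired, depleted cells secrete more, and responsive neighbours give P = gP0 with g > 1. Hence (A/P)/(A0/P0) = k/g, which exaggerates the knockdown. Instead, calculate k = A/A0 and g = P/P0 separately. No established value exists for g, so measure it; it can be large enough to turn notum into wing. To keep g near one, inhibit with truncated Domeless, which traps the ligand.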